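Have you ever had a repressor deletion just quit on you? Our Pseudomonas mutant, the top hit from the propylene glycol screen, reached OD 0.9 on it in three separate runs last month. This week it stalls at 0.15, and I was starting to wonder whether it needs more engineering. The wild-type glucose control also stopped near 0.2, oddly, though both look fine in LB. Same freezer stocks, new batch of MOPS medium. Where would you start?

I'd start with the new MOPS batch and hold off on engineering. Your wild type failed on glucose too, and both strains grow in LB, which points to the medium. Stopping at similar densities suggests a nutrient is running out.

- Nitrogen or phosphate is my first suspect, since phosphate is often added separately and either is easily diluted wrongly. The standard recipe has 9.5 mM ammonium chloride and 1.32 mM dipotassium phosphate.
- Iron, magnesium or sulfur could be missing or precipitated. Check the stocks for cloudiness and make the iron fresh.
- The buffering could be off. You want 40 mM MOPS at about pH 7.2, so measure both fresh and spent medium.

For the quickest test, split a stalled wild-type culture into separate tubes. Add ammonium, phosphate, 10 µM iron sulfate or 1 mM magnesium sulfate, with one tube getting everything and one getting nothing. Whichever resumes growth overnight identifies the shortage. Alongside that, grow both strains in the old batch or M9, each on its own carbon source.

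If no supplement helps, remake the MOPS from fresh stocks and filter sterilize it. Only if the wild type recovers and the mutant still stalls would I replace the propylene glycol stock and check the deletion by PCR. In future, test each batch before the old one runs out.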